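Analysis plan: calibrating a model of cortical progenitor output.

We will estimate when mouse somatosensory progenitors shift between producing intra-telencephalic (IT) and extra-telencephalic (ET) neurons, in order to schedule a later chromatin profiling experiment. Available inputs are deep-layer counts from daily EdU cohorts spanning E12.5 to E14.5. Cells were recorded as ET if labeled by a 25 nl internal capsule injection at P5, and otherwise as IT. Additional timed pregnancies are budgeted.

The input fractions will be remeasured before fitting. Small capsule injections favor E13.5 births and miss the non-callosal neurons born a day earlier. The present table would therefore suggest an initial IT phase and could send us to profile a transition that does not exist.

New pups will have the corpus callosum saturated at P5, when many IT neurons still hold axons they will later withdraw. We will deliver about 460 nl of 0.5% fluorescent cholera toxin B at each of two sites, after confirming tract placement in pilots. Counts will come from the uninjected hemisphere at P10. Brains must show labeling in most upper-layer neurons and around 30% of layers 5B and 6.

The model will receive, by layer and birth date, the number of callosally labeled EdU neurons divided by all excitatory EdU neurons. Profiling ages will bracket the rise in this fraction.

Some deep IT cells may escape labeling. In animals also traced subcortically, we will report double-negative cells separately, examine TLE4, and test whether their assignment shifts the chosen ages.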